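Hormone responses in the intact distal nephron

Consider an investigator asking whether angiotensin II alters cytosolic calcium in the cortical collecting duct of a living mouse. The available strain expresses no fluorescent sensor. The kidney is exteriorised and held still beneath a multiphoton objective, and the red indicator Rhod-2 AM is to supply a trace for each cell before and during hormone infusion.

Success depends chiefly on where the dye is placed. A subcapsular injection is convenient and labels proximal tubules, yet collecting ducts remain almost unstained, even when dye extrusion is inhibited. Their flat traces are easily misread as hormone insensitivity.

The indicator is therefore given by micropuncture. Distal segments are recognised by the delayed arrival of a filtered green tracer. A fine pipette slowly introduces Rhod-2 AM, diluted from DMSO into saline, into their lumens or the surrounding interstitium. Reasonable trial conditions are 100–200 µM and 30 minutes of de-esterification. Because the evidence is qualitative and favours neither site, the investigator must confirm that the branching, cobblestone epithelium is itself brighter than uninjected tissue.

A loaded duct is often active at rest. Some cells oscillate to about three times their trough fluorescence, probably driven by flow. Baseline and infusion windows should thus be equally long, sampled near 1 Hz, and expressed as background-subtracted F/F₀, using the troughs for F₀. Changes in mean and frequency are tested against vehicle, with mice as replicates. Luminal diameter is also followed, since angiotensin II can alter flow.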